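Dear colleague,

When a tool reaches fewer cells than we suppose, we tend to underrate the population it was aimed at. All cochlear hair cells in mice contain MYO7A, for example, but its usual promoter barely works in the basal outer ones. They probably begin transcription at a different site.

Similarly, in a freshly injured mouse heart, a reporter for activated fibroblasts overlooks most of them, probably because it trails the protein it represents. The supposedly inactive fraction is then full of active cells. Both tools look more inclusive than they are.

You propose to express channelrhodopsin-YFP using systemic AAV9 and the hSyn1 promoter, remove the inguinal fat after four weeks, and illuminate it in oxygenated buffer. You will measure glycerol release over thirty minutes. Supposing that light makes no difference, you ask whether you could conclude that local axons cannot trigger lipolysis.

That inference needs the relevant cells to carry your construct, since any that lack it are never tested. Axons without the opsin would be your basal hair cells or dark fibroblasts, and you might deny them a function that they have.

In this depot, hSyn1 can miss tyrosine hydroxylase (TH) and CGRP axons, although synapsin is present in most nerves. Anti-GFP doesn't uncover a hidden signal. The explanation is unknown, so don't count on waiting longer, as one can in the heart.

Use EF1α, which reaches both classes with less non-neuronal expression than CAG, and confine the opsin with a Cre-dependent vector in a driver line whose specificity you have verified, remembering that TH-Cre is also active in many non-neuronal cells and some sensory fibres. Other groups' experience is mixed, so co-stain your own depots and measure how many TH axons carry YFP before interpreting any negative result.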